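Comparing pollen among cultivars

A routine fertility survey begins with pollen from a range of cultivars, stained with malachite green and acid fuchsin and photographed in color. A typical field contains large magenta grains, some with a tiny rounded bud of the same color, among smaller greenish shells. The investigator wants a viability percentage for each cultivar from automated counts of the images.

The tiny buds are the detail to notice. Probably expelled cytoplasm, they appear in the green channel, which supplies the viable count, but not in the red, which supplies the total. Any common size cutoff that admits them overstates 100 × green / red in the cultivars that bear them, however many fields are counted. Set the minimum areas independently, placing red beneath the smallest aborted shell and green immediately beneath the smallest viable grain of any cultivar. The benefit depends on the material, so verify on overlays that only whole grains remain.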